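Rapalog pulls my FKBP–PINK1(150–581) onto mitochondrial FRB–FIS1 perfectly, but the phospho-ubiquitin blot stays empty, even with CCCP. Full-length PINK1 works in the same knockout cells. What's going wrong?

Your truncation most likely cuts too far, and the tether may be a second problem. Starting at 150 keeps the kinase domain but removes the N-terminal extension, roughly residues 111–135, which packs against the C-terminal extension and is needed for human PINK1 activation. Rapalog recruitment only requires working FKBP, so an inactive kinase can localize perfectly, and CCCP cannot replace the missing segment.

Rebuild it as PINK1(111–581), starting no later than Ile111. I would put FKBP at the C-terminus on a flexible linker of 10 to 15 residues, so that it does not crowd the restored helix. Even this may stay silent, probably because tethering bypasses normal assembly on the TOM complex. Tethers work in some systems, so check yours against the same fusion carrying an N-terminal HSP60 presequence, which delivers it through TOM.

Compare the old and new constructs with a kinase-dead D384A version after one and three hours of your usual rapalog dose (omit it for the HSP60 fusion), with and without 10 µM CCCP. Keep full-length PINK1 plus CCCP as the positive control. Co-express Parkin if your cells lack it, because it supplies more ubiquitin substrate and greatly amplifies a weak signal.

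If the HSP60 fusion responds to CCCP but the tethered version is silent, targeting is the likely fault. Check autophosphorylation on a Phos-tag gel against the kinase-dead control. No shift suggests that the tether is not allowing PINK1 to activate. Higher expression or tandem FKBPs may help if you need rapalog control, but otherwise use the HSP60 fusion or full-length PINK1 with CCCP.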